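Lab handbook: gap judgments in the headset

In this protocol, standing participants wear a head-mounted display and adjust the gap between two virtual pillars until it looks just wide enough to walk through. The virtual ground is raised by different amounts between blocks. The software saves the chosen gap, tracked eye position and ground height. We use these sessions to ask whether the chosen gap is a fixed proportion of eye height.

Logged heights come from the tracker, but judgments come from a viewer whose perceived eye level may miss the virtual horizon and rise with the ground.

1. Replay each scene with posture unchanged, because no single correction fits all scenes.
2. Have each participant set a line at the pillars' distance to perceived eye level eight times, alternating high and low starts to balance starting bias.
3. Subtract that block's ground height from the line's mean virtual height, which gives subjective eye height.
4. Report the gap divided by both subjective and tracked height above that ground. Evidence for subjective scaling is limited, so check which ratio stays constant.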